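An anion-exchange column is supposed to reveal whether an enzyme has lengthened a sugar chain. But when neutral and charged units are added alternately, their effects can cancel, leaving short products hidden in the starting material's peak. One position can hold several molecules, and distinguishing them takes another kind of measurement, such as a gel.

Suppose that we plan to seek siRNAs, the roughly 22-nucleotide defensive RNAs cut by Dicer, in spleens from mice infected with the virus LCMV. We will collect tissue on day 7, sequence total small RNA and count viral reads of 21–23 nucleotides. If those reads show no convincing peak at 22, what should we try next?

Sorting by length, like sorting by exit time, lumps together whatever coincides. The counting window is our column peak, and its other occupants could both inflate the siRNA estimate and obscure its shape.

LCMV's 5′ ends shed abundant RNAs that appear largely independent of Dicer. Most have 20 nucleotides, but some have 21, and purifying the cell's silencing complexes does not remove them. They begin with a G that the viral template doesn't encode.

Unlike the chemist, then, we already have our second measurement. Realign with soft-clipping, which tolerates unmatched end bases, allowing three and including them in the length. Tally terminal reads with the extra G separately, keeping other terminal reads because likely siRNAs cluster there. Then replot. Spleen may still show no 22-nucleotide peak, in which case report only siRNA-sized candidates.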